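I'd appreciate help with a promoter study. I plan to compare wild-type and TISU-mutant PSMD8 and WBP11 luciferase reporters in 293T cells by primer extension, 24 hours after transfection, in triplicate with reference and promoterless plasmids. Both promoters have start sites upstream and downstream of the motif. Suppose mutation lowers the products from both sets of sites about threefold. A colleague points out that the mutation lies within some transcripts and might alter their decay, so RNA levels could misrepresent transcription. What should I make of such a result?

Primer extension measures steady-state RNA, so altered decay is a reasonable concern. To explain the result alone, it would have to shorten the half-life of every affected transcript roughly threefold.

The arrangement of start sites tests this directly. Transcripts beginning upstream of TISU contain the mutated bases, so their stability could change, including through altered translation from the motif's AUG. Transcripts beginning downstream contain none of those bases. For a given downstream start, the wild-type and mutant plasmids make identical RNA, which should decay at the same rate. Because primer extension separates these products by length, their threefold fall can be read independently and cannot reasonably be attributed to decay. The similar fall in upstream products is most simply explained by the same transcriptional defect, since a separate stability effect would have to match it by coincidence.

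After normalisation to the reference plasmid, the result would show that the TISU sequence supports transcription from start sites on both sides of it in both reporters, with mutation reducing output about threefold. A small stability effect on the upstream transcripts remains possible, but it would not change that conclusion, and half-life measurements are not needed to reach it.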